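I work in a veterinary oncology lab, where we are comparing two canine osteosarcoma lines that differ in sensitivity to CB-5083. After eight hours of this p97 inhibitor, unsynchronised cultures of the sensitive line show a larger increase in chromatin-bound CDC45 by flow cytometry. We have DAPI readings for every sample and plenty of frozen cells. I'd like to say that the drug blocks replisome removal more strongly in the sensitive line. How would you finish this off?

Most people would first overlay the DAPI histograms and, if they matched, dismiss a cell-cycle effect. But a drug that brakes every phase equally leaves those histograms intact, and p97 inhibition appears to do so in human lines. Your sensitive line might simply have more stalled forks, which also hold CDC45. I can't assume dog cells behave like human ones, so measure movement in both lines at your dose.

1. Run a pilot to learn how long each line takes to finish S phase in vehicle.
2. Give fresh cultures 10 µM EdU for 20–30 minutes before any inhibitor, and collect a baseline dish. This order matters most, because it lets you follow the cells that were replicating when treatment began.
3. Rinse away the EdU and add CB-5083 or vehicle. Collect at four hours, eight hours, and the completion time from your pilot.
4. Detect EdU, DNA and phospho-histone H3.
5. Gate labelled cells that have not divided, and compute position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Make sure vehicle cells move from around 0.5 towards 1. Compare each line's gain under drug with its own vehicle gain, and tally labelled cells at 4N or back in G1.
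6. Score mitotic cells, and pulse separate dishes with EdU at the end to assess synthesis. Both will probably drop.
7. Review any G2 gate that uses CENPF or nuclear size, since the drug can reduce both.

If both treated cohorts keep pace and synthesise normally, compare their excess G2 CDC45 as evidence of impaired removal. If either falls behind, you can't rank the lines on unloading, even among cells of equal DNA content. Report CDC45 retention with slowed replication, and examine unloading separately by depleting LRR1 or UBXN7, checking that EdU incorporation stays normal in your cells.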